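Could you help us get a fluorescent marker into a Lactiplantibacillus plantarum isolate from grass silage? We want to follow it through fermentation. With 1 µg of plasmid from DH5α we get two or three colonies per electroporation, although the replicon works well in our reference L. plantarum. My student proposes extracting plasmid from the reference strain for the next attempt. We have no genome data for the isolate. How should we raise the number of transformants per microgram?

Make your next prep in dam⁻ dcm⁻ E. coli, because DH5α adds methyl groups of its own. Treat the reference strain as an untested donor. Members of one species can carry different restriction–modification systems, so its marks may miss the sites your isolate cuts. They might also create targets for methylation-dependent nucleases, leaving you worse off than with unmethylated DNA.

This advice rests on limited evidence from bifidobacteria, so check it in your organism. Split one batch of the silage isolate among the unmethylated prep, the reference-strain prep and a no-DNA control. Run each in triplicate with your usual pulse, keeping the plasmid and its mass identical between sources.

Divide each colony count by the product of micrograms added and fraction plated. Switch to the reference donor only if it clearly comes out ahead in the silage isolate.

If both preps disappoint, sequence the isolate and consider removing its restriction recognition sites from the plasmid. Remember too that no production host will help if the replicon cannot function in this isolate.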